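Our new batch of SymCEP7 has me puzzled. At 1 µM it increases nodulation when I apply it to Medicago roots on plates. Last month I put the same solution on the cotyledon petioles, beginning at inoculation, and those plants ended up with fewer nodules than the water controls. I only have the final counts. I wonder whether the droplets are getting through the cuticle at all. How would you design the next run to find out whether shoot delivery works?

Most people would first raise the concentration or add a wetting agent, but you should dilute. Fewer nodules is the expected response to 1 µM on petioles. By that route, promotion occurs between 10 pM and 10 nM and vanishes at 100 nM, so you are a hundredfold above the useful range.

The likely reason is access. The root endodermis holds back most applied peptide, while petiole droplets have a more direct path to the CRA2 receptor in the shoot vasculature. Why too much inhibits remains unexplained.

1. Prepare water and every tenfold step from 1 pM to 1 µM. Your positive control is 10 nM. Dilute carefully, because a tenfold excess erases its effect.

2. Raise about 24 seedlings per treatment on slanted, nitrogen-free agar, with the shoots held away from the surface.

3. When they are four days old, set 10 µl on the cotyledon petioles. Bring the drop back to 10 µl each day for five days without letting it run.

4. Keep starting at inoculation. The susceptible root zone responds for only about 48 hours, and a day's delay appears to forfeit the boost. Evidence for that is slim, so add a late-start group if you need to know. Begin any root comparison at least 48 hours before inoculation.

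5. Count as nodules emerge and again at 14 days. Expect 1 µM to delay them too.

6. Analyse dose as a categorical factor, with two-sided comparisons against water. A monotonic curve would obscure the change in direction.

7. Repeat independently. When replicating these conditions, you can prespecify one-sided tests for more nodules at 10 nM and fewer at 1 µM.

8. Verify that promotion is lost in a cra2 mutant, and that 10 nM raises shoot miR2111 precursor expression at 48 hours only in the wild type.

Map the curve again if you change the peptide, its hydroxylation pattern, the species or the growing conditions.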